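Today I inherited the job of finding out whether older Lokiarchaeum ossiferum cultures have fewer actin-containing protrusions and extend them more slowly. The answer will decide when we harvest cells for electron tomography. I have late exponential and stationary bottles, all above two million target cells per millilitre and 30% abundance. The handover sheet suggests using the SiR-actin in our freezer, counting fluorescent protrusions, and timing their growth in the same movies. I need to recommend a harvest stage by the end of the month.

The count is meaningless unless the label works. SiR-actin's good record comes from eukaryotes, and it is so dim in Lokiarchaeum that I could score actin-filled protrusions as empty at both ages. FastAct_X would have the same problem. I need the original SPY650-FastAct.

I will give a sample from each bottle a 1:1,000 dose and the same incubation, at least three hours, in anaerobically sealed chambers of plain glass. Then I can count labelled protrusions at 640 nm, filming every 10–30 seconds under anoxic gas at about 22 °C. I will trust the signal if bacteria and unstained cells are dark and swinholide A at 100–250 ng/ml reduces it.

Speed needs separate movies. FastAct takes away something like half the growth rate, and I cannot assume it affects both ages equally. Each bottle therefore gets an unstained phase contrast recording, which I will align on cell bodies to extract length change per minute from kymographs. My harvest recommendation will combine those native speeds with the fluorescent counts, noting the stained-to-unstained speed ratio at each age.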